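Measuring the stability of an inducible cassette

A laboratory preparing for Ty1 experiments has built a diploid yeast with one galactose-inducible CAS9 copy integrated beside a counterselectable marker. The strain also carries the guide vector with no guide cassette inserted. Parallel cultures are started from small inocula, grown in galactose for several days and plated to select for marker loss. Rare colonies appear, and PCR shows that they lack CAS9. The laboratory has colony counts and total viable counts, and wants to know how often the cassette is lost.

Treat these colonies as spontaneous losses and use an ordinary fluctuation analysis.

A different reading is needed when Cas9 spends days cutting a dispersed repeat. Most cells then die, and the cutting probably drives CAS9 loss in those that remain. Such survivors carry a few alterations each, and their frequency says little about spontaneous loss. Here, however, the vector supplies no guide. Cas9 is not directed to the repeats, so there is no repeat cutting to cause the loss or to kill cells that retain the gene.

Estimate m, the mean number of loss events per culture, by fitting the colony counts to the Luria–Delbrück distribution. If whole cultures were plated and a reasonable fraction, p0, gave no colonies, use m = −ln(p0). Divide m by the final number of viable cells per culture to obtain the rate per division, and report a confidence interval. Avoid simply averaging the frequencies, because an early loss leaves many descendants.

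There is no reason to expect shuffled genomes in these colonies beyond the event that removed the cassette.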